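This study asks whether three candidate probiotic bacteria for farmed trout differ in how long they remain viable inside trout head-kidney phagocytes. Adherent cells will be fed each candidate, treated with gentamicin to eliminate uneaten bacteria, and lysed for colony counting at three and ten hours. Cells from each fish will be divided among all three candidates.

The endpoint will be ten-hour divided by three-hour counts, using wells washed thoroughly after a two-hour kill and then held without antibiotics. Phagocytes take up gentamicin over time, so even a low continuing dose could make the most susceptible candidate look short-lived.

Supernatants will be plated after washing, at mid-incubation and before lysis. Unless their counts per well remain small relative to lysates, we will repeat the run with better killing and washing or a shorter incubation. Because the drug effect's size in these cells is uncertain, parallel low-dose wells will measure it.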